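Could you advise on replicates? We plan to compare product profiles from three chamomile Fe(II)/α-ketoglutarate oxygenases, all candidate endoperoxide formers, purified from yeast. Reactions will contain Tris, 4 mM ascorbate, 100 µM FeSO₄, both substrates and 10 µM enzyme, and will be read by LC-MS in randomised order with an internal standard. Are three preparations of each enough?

Instrument drift is the usual worry, but your randomisation and standard cover it. I'm more concerned that a fragile product will wait among reactive ingredients before being identified. Such ingredients can do a second job, and do it in every replicate. In radiolabelling, amino acid esters can lose their handedness during heating, probably through base carried in with the fluoride.

Your iron far exceeds what the enzymes bind, and ascorbate keeps it reduced. Free Fe(II) can break peroxide bonds, so three preparations might agree beautifully on a rearranged product. The evidence is thin and fungal, so for chamomile this is a suspicion.

Before fixing replicate numbers, purify without chelators and assay each enzyme with no added iron, relying on the metal it brings along. Use 100 µM FeSO₄ only in a parallel tube, quench both without acid, and compare retention times. If iron replaces one peak with another of identical mass, replicate the unsupplemented condition. If the products match, keep your recipe.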